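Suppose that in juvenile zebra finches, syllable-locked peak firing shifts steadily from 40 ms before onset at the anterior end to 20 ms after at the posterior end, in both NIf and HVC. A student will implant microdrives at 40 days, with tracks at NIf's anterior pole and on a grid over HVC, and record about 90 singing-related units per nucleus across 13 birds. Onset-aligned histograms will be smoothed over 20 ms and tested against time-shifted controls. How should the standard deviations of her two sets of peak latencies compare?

Treating recorded units as representative of a nucleus assumes either that the electrodes cover it or that latencies are spatially mixed. Here latency is ordered by position, so coverage determines the spread.

The HVC grid should sample most of the 60 ms range. For roughly uniform sampling, the standard deviation is 60 divided by the square root of 12, or about 17 ms. Tracks at NIf's anterior pole sample only the early end. If they reach the front quarter, latencies span about −40 to −25 ms, giving roughly 4 ms. Placement differences among 13 birds would widen this, but would have to scatter tracks along nearly the whole nucleus to erase the difference.

Smoothing over 20 ms might seem to conceal the contrast, but it broadens individual peaks while largely preserving their positions. Even a rough 5 to 8 ms of scatter in peak estimates would only raise the values to about 7 to 9 ms and 18 to 19 ms.

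Her NIf standard deviation should therefore be about half of HVC's or less, with an earlier mean, although the two nuclei have identical timing distributions. A valid comparison requires tracks along NIf's full length, or restriction to the matching anterior portion of HVC.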